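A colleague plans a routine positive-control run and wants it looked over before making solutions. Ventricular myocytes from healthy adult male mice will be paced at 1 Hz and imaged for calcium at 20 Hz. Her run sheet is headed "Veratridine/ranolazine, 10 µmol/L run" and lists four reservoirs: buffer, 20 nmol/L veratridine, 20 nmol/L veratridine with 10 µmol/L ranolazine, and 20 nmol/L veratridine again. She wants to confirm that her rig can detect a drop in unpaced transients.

The concentrations are fine. The figure in the heading would deserve a query if it referred to veratridine. Intact, paced mouse myocytes develop extra calcium transients within minutes at only 20 nmol/L of that activator, and higher doses appear to push them into irreversible overload and hypercontracture. A micromolar dose carried over from voltage clamp can therefore put a rescue experiment at risk.

Her reservoir list, however, shows that 10 µmol/L is the ranolazine concentration. Veratridine is already at 20 nmol/L, and ranolazine at 10 µmol/L reduces the events under these conditions. Nothing needs lowering, and she has no higher veratridine dose to check.

She can follow the usual routine, picking cells with regular transients and no unpaced activity, superfusing each solution for more than two minutes, and counting peaks that fall between stimuli in the closing 50 seconds. Her fourth reservoir correctly withdraws ranolazine while retaining veratridine, which will show whether the events come back. She should make up the solutions as written and start the run.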